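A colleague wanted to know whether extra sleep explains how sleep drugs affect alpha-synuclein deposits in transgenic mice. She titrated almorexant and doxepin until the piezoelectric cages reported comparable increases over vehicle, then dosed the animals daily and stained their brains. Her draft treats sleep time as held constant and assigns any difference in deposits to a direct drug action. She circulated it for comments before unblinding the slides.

The titration equalized the sensor reading, which leaves actual sleep time unknown. Doxepin can leave mice awake yet motionless and breathing evenly, and the software may score this as sleep. Vehicle animals do not share that extra error. An almorexant benefit caused entirely by longer sleep could therefore be presented as a direct action.

She should obtain paired EEG/EMG and piezo recordings from some mice in every arm, dosed exactly as before. After hourly scoring of wake, NREM and REM, she should calculate piezo minus EEG sleep separately for day and night. Each drug's excess error over vehicle must come off its apparent gain. Published evidence is too limited to provide a standard discount.

The decisive test compares almorexant with doxepin on EEG total and NREM sleep. Unless the confidence intervals exclude a meaningful fraction of the gain, she needs to titrate again by EEG, and the draft must leave duration, architecture and direct action open. Even a successful match would show only that duration is insufficient, because depth could still differ.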